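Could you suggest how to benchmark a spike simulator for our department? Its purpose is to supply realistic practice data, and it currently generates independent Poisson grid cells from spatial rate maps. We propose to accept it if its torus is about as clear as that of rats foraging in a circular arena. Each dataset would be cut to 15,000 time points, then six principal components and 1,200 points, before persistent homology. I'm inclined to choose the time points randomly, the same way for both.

Identical selection does not make this comparison fair. Relative to the most active vectors, random points sharply degrade the rat torus and improve the Poisson one. I think the recorded cells fire more regular patterns at oscillation peaks, which high activity picks out.

Begin with one session and its simulated counterpart. Analyze their 15,000 most active vectors alongside a few random subsets of that size, grading H1 and H2 individually against an ideal torus and demanding both. Should the ranking or verdict change beyond the subset spread, a sensible first attempt is to benchmark everything both ways, using about 20 draws and simulation runs.

Give the simulator shared oscillations too, since merely raising rates won't reproduce the recorded preference. Sum cosines at 200 logarithmically spaced frequencies from 1 to 50 Hz, with amplitudes 0.25/√f, increased to 0.5/√f at 4 Hz and 0.8/√f at 8 Hz. Rectify, multiply every rate by this signal, and restore the means. This version matches recordings better on active vectors.

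Benchmark both versions under both selections before accepting either.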